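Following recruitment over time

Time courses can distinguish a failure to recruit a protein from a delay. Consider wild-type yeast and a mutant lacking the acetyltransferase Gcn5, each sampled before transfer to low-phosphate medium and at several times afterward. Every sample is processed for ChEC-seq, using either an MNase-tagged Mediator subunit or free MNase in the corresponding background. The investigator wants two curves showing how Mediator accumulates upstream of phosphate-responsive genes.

The customary analysis divides each fusion sample by its matching free-MNase sample, but this assumes that the mutation leaves the control alone. Altered expression or cleavage can persist through depth scaling, and a control that rises twofold makes normal recruitment appear half as strong.

Protein blots and overlaid control tracks reveal such differences. When they occur, each library should supply its own background from transcription end sites, which are open, normally free of Mediator, and digested along with the promoters.

At every time point, sum the 500 bp upstream of each gene's start site, by strand, as U, and the 500 bp centered on its end site as T. Scale to counts per million, average concordant replicates, and exclude unstable, low values of T. Plot E = log2(U/T) for the gene set, and take mutant minus wild type at each time.

Free MNase is scored identically and drawn as separate curves, never subtracted. These should remain low and similar, since a shift matching the fusion's cannot be assigned to binding. Bound or selectively altered gene ends invalidate the ratio, and lower fusion abundance leaves a decline ambiguous. Supporting evidence is sparse, so decisive time points deserve ChIP.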